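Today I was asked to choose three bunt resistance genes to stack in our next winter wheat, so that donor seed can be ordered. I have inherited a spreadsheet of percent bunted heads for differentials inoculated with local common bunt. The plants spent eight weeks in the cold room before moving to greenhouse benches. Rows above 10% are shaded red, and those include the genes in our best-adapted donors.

My choice depends on whether those red rows would fail outdoors. Extended constant cold plus indoor growth can make field-effective genes look defeated, and I cannot subtract a fixed amount because genes shift unequally. With little evidence on which are affected, I will keep those donors for now.

I need two autumn sowings of replicated field plots, using the same inoculum and a susceptible check that reaches 50% or more. I will drop only genes repeatedly above 10% there. Any that fail solely indoors can join the stack alongside other effective genes.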